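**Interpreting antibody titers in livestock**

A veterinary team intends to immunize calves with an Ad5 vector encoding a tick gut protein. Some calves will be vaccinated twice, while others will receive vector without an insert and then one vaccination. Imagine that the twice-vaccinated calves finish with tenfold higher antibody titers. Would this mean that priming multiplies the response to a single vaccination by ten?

That conclusion holds only if the empty vector leaves the later response unchanged. In mice, previous Ad5 usually diminishes responses to Ad5-encoded antigens, exaggerating the apparent benefit of priming. Laboratories' findings are mixed, and in cattle this is a risk to test directly.

Include calves given buffer then vaccine, alongside buffer-only controls. Compare empty-first with buffer-first titers, allowing for a change in either direction. If empty vector halved titers, the apparent tenfold benefit would really be fivefold. Report the ratio of twice-vaccinated to buffer-first geometric mean titers as the benefit of priming.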